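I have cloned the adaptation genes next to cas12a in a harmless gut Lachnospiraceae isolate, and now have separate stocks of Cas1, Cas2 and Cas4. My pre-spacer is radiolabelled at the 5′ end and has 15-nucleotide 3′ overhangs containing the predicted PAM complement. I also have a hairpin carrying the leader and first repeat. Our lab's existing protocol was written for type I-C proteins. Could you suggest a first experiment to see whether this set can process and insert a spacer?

Give Cas4 time alone with the pre-spacer before any Cas1 enters the tube. Although Cas1 activates Cas4 in some type I systems, it can shut down the type V-A nuclease. Your tails would then stay too long to integrate, and good proteins would look dead.

Make up 20 mM HEPES at pH 7.5 with 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and 1 mM DTT. Without reductant, Cas4 will do nothing.

Start with a Cas4 titration and time course on about 10 nM pre-spacer, centred on 5 µM enzyme for 30 minutes at 18 °C. Expect to need micromolar amounts. The PAM complement should stall the exonuclease, but too much digestion can still consume your DNA, so pick conditions that leave a lasting, shorter band. The best full-site substrates are 27–29 nucleotides overall with overhangs of 4–6. Overhangs below 3 fail.

After that pretreatment, bring in Cas1 at 1 µM, Cas2 at 5–10 µM and your hairpin at 150 nM. The extra Cas2 encourages joining at both sites. Allow 30 minutes at 30 °C, quench with EDTA and proteinase K, and resolve half-site and full-site products by denaturing PAGE.

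Your isolate may differ, because the order effect rests on qualitative work with Francisella proteins. Put an all-at-once reaction and one lacking Cas4 beside the staged one. Also give Cas1 and Cas2 a pre-trimmed duplex, which tests the integrase and needs no staging. Then assay Cas4 cleavage with and without Cas1. Cutting only in its absence means inhibition, whereas cutting only in its presence means you should keep them together. A catalytic Cas4 mutant will reveal any contaminating nuclease.

If staging proves awkward, co-express and co-purify all three proteins. Either way, sequence the junctions before reporting that the PAM was removed or that insertion has a particular orientation.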